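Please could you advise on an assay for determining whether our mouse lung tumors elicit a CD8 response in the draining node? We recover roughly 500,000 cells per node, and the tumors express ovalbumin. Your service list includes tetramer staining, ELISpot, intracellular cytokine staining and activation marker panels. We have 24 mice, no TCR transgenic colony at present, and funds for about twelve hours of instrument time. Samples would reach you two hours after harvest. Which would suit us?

I'd use tetramer staining with H-2Kb/SIINFEKL, assuming your mice are on a C57BL/6 background, and add a few activation markers to the same tube. It counts endogenous ovalbumin-specific CD8 cells directly, so you don't need TCR transgenics.

Stain the whole mediastinal node. Your 500,000 cells should include roughly 50,000 to 100,000 CD8 cells, so a 0.2% response gives 100 to 200 events before losses. Include viability dye, a dump channel, CD3, CD44, CD62L, PD-1 and counting beads. Apply tetramer first, and use CD8 clone KT15, since 53-6.7 can increase nonspecific binding.

Allow about five hours of instrument time including setup, leaving enough for a pilot. Include mice with ovalbumin-negative tumors, or tumor-free mice, to set background, and an ovalbumin-immunized spleen as a positive control. Send nodes intact in cold medium with serum, and the two hours will be fine. If timing is flexible, harvest about one to two weeks after implantation, or later for induced tumors.

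ELISpot is the better choice if responses prove too rare for tetramers, although one node only covers a few wells. Intracellular staining suits a follow-up on function, but means splitting scarce cells. Established lung tumors can activate CD8 cells that make little IFNγ. This varies by model, so check a few nodes after peptide restimulation before calling the response functional. Activation markers alone cannot establish specificity. Send lungs too if you can, because a weak node response may mean the cells have already left.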